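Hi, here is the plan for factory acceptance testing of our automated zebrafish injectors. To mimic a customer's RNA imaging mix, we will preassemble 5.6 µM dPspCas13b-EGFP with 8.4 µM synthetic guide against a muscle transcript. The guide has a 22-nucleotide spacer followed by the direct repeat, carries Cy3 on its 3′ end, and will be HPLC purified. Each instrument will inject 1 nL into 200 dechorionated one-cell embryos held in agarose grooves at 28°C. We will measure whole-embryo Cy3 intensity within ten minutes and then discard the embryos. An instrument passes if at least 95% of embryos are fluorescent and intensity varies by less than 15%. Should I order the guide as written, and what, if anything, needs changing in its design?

What we need from this guide is a consistent fluorescent tracer in a liquid that handles like the customer's mix, so any redesign has to improve one of those two things.

The architecture is right, because PspCas13b guides carry the direct repeat on the 3′ side of the spacer. We might worry that 22 nucleotides is shorter than the usual knockdown spacer, or that Cy3 next to the repeat could disturb protein binding. Those could matter for imaging a transcript, but our readout requires no target recognition. For the same reason, it doesn't matter whether the muscle transcript is present at the one-cell stage.

Would we need protective chemical modifications? They help guides last through hours of development, but we measure within ten minutes, and even a cleaved guide leaves its Cy3 inside the embryo. Unbound guide counts as delivered material too, so the excess over protein is harmless. HPLC purification should remove most free dye and truncated products.

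Could the signal vary for reasons other than volume? Cy3 brightness depends on its surroundings, including protein binding, but every embryo receives the same preassembled mix, so that should be largely a common factor. EGFP is separable with ordinary Cy3 filters. The dose is 8.4 µM × 1 nL, or 8.4 fmol of dye, which should be readily visible, particularly while it remains concentrated near the injection site.

Finally, could an injector pass here and struggle with the customer's material? That would be a real concern with plain dye, which lacks the viscosity and clogging tendency of a protein solution. We are injecting the protein and guide together, so we already cover it. A pass will demonstrate reliable, uniform delivery, which is what our criteria ask for.

We should order the guide as written, with no design changes. I am highly confident it will serve this test, and I expect a properly working injector to give clear Cy3 signal in nearly every embryo.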